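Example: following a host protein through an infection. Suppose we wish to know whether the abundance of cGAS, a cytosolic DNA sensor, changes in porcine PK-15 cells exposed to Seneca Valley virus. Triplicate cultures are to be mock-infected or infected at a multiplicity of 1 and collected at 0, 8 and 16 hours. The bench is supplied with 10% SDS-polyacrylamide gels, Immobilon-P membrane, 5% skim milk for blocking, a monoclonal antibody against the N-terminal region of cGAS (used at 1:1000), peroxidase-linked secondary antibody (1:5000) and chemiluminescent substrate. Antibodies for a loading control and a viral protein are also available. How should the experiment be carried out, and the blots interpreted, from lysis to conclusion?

Measure full-length cGAS relative to the loading control, comparing infected and mock cultures at each time.

Lyse washed cells, including any that have detached, in cold RIPA buffer with protease inhibitors. Heat equal amounts of protein, roughly 20 µg, in reducing sample buffer, separate them and transfer to methanol-wetted membrane. Block for an hour in milk, incubate with anti-cGAS overnight at 4°C, wash, and apply secondary antibody for an hour. Wash again and record unsaturated exposures. Probe for the loading control and for viral protein to confirm infection.

Compare the normalised triplicates by two-way analysis of variance. A reproducible fall or rise relative to mock at 8 or 16 hours indicates altered abundance, while overlapping values indicate no detectable change.

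Could cleavage mislead us, given that the antibody would miss C-terminal fragments? Both cleavage and complete degradation remove intact protein from its band, so the measurement holds either way. A weaker band therefore means that infection lowers full-length cGAS, with the mechanism left as a separate question.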